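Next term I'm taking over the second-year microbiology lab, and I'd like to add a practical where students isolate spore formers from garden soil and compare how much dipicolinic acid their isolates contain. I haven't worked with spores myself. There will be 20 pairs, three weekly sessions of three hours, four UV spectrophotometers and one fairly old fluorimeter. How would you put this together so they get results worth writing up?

I'd have each pair compare two isolates with a B. subtilis reference, using terbium fluorescence, since crude UV readings also pick up nucleic acids and protein.

- In week one, suspend 1 g of soil in 9 ml of saline, heat at 80°C for 15 minutes, and plate tenfold dilutions on nutrient agar. Incubate at 30°C for two days, then refrigerate.
- In week two, spread two distinct, isolated colonies on Schaeffer's sporulation agar and incubate at 30°C for the week.
- In week three, harvest, wash three times in cold water, estimate percentage sporulation by microscopy, and adjust to OD600 of 1. Heat at 100°C for 30 minutes in screw caps, then spin. Dilute tenfold into 50 µM terbium chloride in acetate buffer, pH 5.6, and read at 545 nm, exciting near 275 nm.

Share one 0 to 10 µM standard curve and stagger the pairs, as 60 readings take about an hour. Pool the results and plot DPA against sporulation, which gives students plenty to discuss.

Rehearse once and keep spare spores for failed cultures. If the fluorimeter can't manage, use UV scans of heated and unheated supernatants with calcium added, looking for the 270 and 278 nm features. Soil yields B. cereus, so agree containment with your safety officer and autoclave the waste.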